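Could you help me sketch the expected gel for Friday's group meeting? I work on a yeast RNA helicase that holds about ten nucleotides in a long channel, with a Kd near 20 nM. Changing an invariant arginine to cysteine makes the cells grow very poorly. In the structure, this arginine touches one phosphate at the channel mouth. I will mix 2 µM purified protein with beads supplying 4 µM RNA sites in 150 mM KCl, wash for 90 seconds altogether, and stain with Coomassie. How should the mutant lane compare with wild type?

Draw the mutant band as similar to wild type or slightly weaker. Conservation and poor growth make a faint band tempting, but that guess could be severalfold too low. Neither tells you how much of the grip on RNA comes from this arginine.

1. Start with the contacts that remain. You are removing one at the edge and leaving the rest of the channel. I would expect a large loss if the interface were small, the contact were buried or base-specific, several contacts were gone, the protein misfolded, or binding were already marginal in your buffer.

2. Compare your concentrations with Kd. For total protein P and total RNA sites R, the fraction of protein bound is f = [S − sqrt(S² − 4PR)] / (2P), where S = P + R + Kd. Your wild type should be about 99% bound. A mutant with tenfold weaker affinity would still be 92% bound, which you would hardly see by Coomassie.

3. Treat the washes separately. Without rebinding, the surviving fraction is exp(−koff × t), where koff is the dissociation rate and t is total wash time. An illustrative rate of 0.002 per second leaves 84% after 90 seconds. Twice that rate leaves 70%, and ten times leaves 17%. Moderate salt is no reason to assume so large a change.

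4. Measure the result. Normalize each band to its input. Matching bands show that binding persists, but comparing affinities requires a gel shift with protein titrated against trace RNA, or biolayer interferometry.

5. Consider other causes of the growth defect. An exposed arginine might also contact a partner protein. Make the serine mutant too, since the new cysteine could form disulfides.

The evidence behind this expectation is limited, and labs have had mixed results, so label the sketch as a prediction and test it with the titration.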